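A tube left on ice can be enough to make an antibody seem species-specific. One that blocks human BAK, a cell-death protein, attaches slowly to mouse BAK, possibly because a loop covers its site. Activation then outruns it, unless antibody and target are first incubated together at 30 °C.

An injection site can mislead as well. In mice, a soluble protein vaccine can look inert beside mRNA when both go into muscle, although it works when given into the abdomen. It may lose its shape in muscle. Each negative comes from a standard condition that happens to favour the comparator.

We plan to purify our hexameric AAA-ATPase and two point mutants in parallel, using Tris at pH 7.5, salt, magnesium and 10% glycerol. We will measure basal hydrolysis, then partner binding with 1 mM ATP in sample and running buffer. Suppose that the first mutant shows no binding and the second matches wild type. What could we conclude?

Three different proteins would have been sampled under one regime, and a good control shows only that the regime suits the control. Wild type stands where human BAK and mRNA stood, and purification without nucleotide replaces the ice or the muscle. We could wrongly call the first mutation inactivating. The error can also run the other way, as it does in one such enzyme: the second could have elevated basal activity that appears only after purification with ADP.

We could therefore say only how they behave when purified without nucleotide. The mechanism is unresolved, and a short spell in ATP does not remove the effect, so stronger claims require going back to cells:

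1. Split the cells for all three proteins before lysis.
2. Purify half without nucleotide and half with 1 mM ADP in all buffers, changing nothing else.
3. Measure protein by Bradford and match final ADP. A twentyfold dilution carries over 50 µM.
4. Compare each mutant with similarly purified wild type, using independent preparations, and report both conditions.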